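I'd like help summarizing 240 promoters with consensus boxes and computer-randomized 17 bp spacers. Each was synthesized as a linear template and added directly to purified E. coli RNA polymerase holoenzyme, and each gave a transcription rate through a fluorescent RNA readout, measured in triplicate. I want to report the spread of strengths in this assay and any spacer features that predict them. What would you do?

The standard analysis treats measured variants as a random sample, which fails when very strong promoters kill their hosts during cloning. That leaves a lowered ceiling and extra weakening motifs, and calls for colony counts and sequencing against control libraries.

Your templates went straight from synthesis into the reaction, so survival filtered nothing. Go ahead normally. Average the triplicates, report quantiles with bootstrap intervals, and regress log rate on spacer features with cross-validation. Another random spacer has about a 1 in 241 chance of beating your best under these conditions.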